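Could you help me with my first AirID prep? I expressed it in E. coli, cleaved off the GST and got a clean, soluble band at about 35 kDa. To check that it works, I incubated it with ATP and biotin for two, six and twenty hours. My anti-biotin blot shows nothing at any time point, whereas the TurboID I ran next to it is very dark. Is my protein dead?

It may be perfectly active. TurboID labels itself readily, but free AirID gives no detectable band of its own even when working, so that comparison cannot answer your question.

Give it a target. Combine your prep with ATP, biotin and unbiotinylated AviTag–maltose-binding protein, and prepare a second tube without AirID. Read the blot at the substrate's size, around 45 kDa. Labelling that depends on AirID demonstrates catalysis. For proximity activity, follow up with a bait fusion and score its known partner, whether or not the fusion also becomes labelled.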